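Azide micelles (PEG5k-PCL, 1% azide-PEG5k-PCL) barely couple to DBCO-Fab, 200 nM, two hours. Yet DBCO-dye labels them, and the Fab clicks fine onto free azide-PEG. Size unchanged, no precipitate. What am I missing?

Most likely the reaction is just too dilute, with the PEG corona slowing it further. DBCO and azide react at roughly 0.1 to 1 per molar per second. At 1 mg/mL polymer you have only about 1 µM azide, which would convert less than 1% of the Fab in two hours. Your controls show that both groups are active, but dye and free PEG are usually used at much higher concentrations. A small dye can also reach azides buried among equally long PEG chains, where a 50 kDa Fab cannot.

I'd raise the azide polymer to 5 to 10%, use micelles at about 10 mg/mL, and bring the Fab to 10 to 20 µM in a small volume. React overnight at room temperature, or up to 48 hours if the Fab tolerates it. Make sure no buffer contains sodium azide, which consumes DBCO.

To separate kinetics from access, run free azide-PEG alongside the micelles at exactly the same azide and Fab concentrations, sampling at 2 and 24 hours. Look for the shifted Fab band on SDS-PAGE. If both are slow, you need more concentration or time. If only the micelles lag, the corona is the obstacle, so make the azide protrude by putting azide-PEG5k-PCL in a PEG2k or PEG3k background. Recheck the size, as shorter PEG can change the morphology.

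If coupling stays poor, click the Fab onto azide-PEG-lipid and try inserting that into preformed micelles, checking retention by size exclusion. When Fab is too scarce to concentrate, tetrazine and trans-cyclooctene are the better pair, being typically at least a thousand times faster.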